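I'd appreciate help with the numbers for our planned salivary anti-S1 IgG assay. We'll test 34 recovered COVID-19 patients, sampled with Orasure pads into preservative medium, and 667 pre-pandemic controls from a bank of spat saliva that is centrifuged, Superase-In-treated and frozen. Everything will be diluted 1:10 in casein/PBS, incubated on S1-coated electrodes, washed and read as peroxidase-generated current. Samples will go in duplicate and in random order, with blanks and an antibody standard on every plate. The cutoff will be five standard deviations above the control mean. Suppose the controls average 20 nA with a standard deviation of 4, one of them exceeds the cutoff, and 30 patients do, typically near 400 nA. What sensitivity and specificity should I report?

Your cutoff is 20 + 5 × 4 = 40 nA, so the typical positive patient reads ten times the cutoff and twenty times the control mean.

The groups differ in collection as well as infection history, and plate blanks and random order will not cancel that. Pads collect IgG-rich fluid from the gum margin and dilute it in preservative, whereas your controls are whole saliva that has been spun, treated and frozen. Could that create the separation? It would have to add about 380 nA of nonspecific current. The enrichment in IgG is partly offset by the preservative, both sample types are diluted tenfold into blocker, and soluble interferents are washed away before the readout. Centrifugation and freezing should remove little IgG, and an RNase inhibitor should not affect it. A modest background shift is plausible, but a twentyfold one is not. The four patients below 40 nA also argue against a large signal from the device itself.

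A smaller shift could matter near the threshold. If pad samples doubled both the background and its spread, the appropriate cutoff would be 80 nA, which would still leave patients near 400 nA clearly positive. The exact false-positive rate at 40 nA does belong to the banked saliva, however, so check some seronegative pad samples before carrying that threshold into routine pad testing.

Setting and evaluating the cutoff on the same controls can also flatter specificity, but with 667 samples and a rule fixed in advance, that optimism should be slight.

Report a sensitivity of 88.2% (30/34, Wilson 95% confidence interval about 73 to 95%) and a specificity of 99.85% (666/667, about 99.2 to 99.97%) at 40 nA. State that sensitivity was measured in pad samples from recovered patients and specificity in banked pre-pandemic saliva. The collection difference is very unlikely to explain the discrimination you see.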